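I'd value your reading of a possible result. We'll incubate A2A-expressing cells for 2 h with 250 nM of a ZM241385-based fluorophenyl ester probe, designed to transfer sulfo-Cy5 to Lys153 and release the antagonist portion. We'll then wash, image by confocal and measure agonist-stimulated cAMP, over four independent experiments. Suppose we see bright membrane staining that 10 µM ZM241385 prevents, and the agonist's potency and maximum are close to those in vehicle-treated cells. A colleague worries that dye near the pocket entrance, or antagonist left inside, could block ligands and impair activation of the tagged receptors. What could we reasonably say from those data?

You could reasonably say that the probe labels surface A2A receptors specifically and leaves the cells' agonist response essentially intact. Competition by ZM241385 supports labelling through the binding pocket, and the cAMP curves address your colleague's concern.

At 250 nM for two hours, a high-affinity probe should occupy most receptors, so retained antagonist or an obstructing dye should shift the curve rightwards or lower its maximum. Spare receptors could preserve the maximum, but not the potency as well: disabling 80% would raise the EC50 roughly fivefold. Substantial blockade of the population is therefore unlikely. Claiming that tagged receptors behave identically to untagged ones would additionally require knowing what fraction carries dye.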